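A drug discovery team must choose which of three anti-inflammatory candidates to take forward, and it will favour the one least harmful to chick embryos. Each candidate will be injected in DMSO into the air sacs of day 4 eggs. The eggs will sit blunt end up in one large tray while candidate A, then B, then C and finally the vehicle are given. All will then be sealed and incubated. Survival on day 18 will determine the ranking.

**Question 1. How could this schedule lead the team to choose the wrong candidate?**

Early chick embryos die more often when their eggs stay upright after DMSO enters the air sac, even for a few minutes. The eggs given A wait longest and the vehicle controls wait least. A could therefore be rejected for deaths that were due to handling.

**Question 2. Would shuffling the injection order or changing the solvent be enough?**

No. Shuffling spreads the waiting among groups but leaves embryos at risk. Contact with concentrated DMSO is just one untested explanation. The harm might instead come from posture and pooled liquid, in which case another solvent would not help.

**Question 3. What should the team do?**

It should use the routine that has succeeded in practice. With melted wax and a horizontal rack ready, the operator deposits 20 µl on the inner shell membrane, seals the hole and immediately lays that egg on its side before handling another. Eggs incubate horizontally, with turning, before and after dosing. The team should rank candidates only from eggs treated this way.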